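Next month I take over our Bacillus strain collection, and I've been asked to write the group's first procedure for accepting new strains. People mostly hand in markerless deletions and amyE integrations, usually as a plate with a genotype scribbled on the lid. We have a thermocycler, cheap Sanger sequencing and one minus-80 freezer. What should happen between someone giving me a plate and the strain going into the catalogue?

I'd have every strain purified, frozen provisionally and verified from the frozen stock before it is catalogued. Require a short form with the plate, giving the maker, parent, full genotype, construction method, markers, sequence file, primers and growth requirements. Assign a permanent number immediately.

Streak to single colonies twice, grow one in LB to late exponential phase, and freeze master and working vials in 15 to 20% glycerol. Do this promptly, since B. subtilis keeps poorly on refrigerated plates. Streak from the working vial to check viability and resistances, including loss of the vector marker, and prepare DNA.

For each deletion, run PCR with primers outside the homology arms and sequence the junction. Also require a negative PCR with both primers inside the deleted region, since plasmid integration and excision can leave a copy elsewhere despite a correct junction. Restreak positives and reject any that stay positive. For amyE integrations, amplify across both chromosomal junctions and sequence the insert. Check neighbouring ldh by PCR, since pDR111 and possibly related vectors can delete part of it. Confirm loss of the halo on 1% starch agar flooded with iodine, since single crossovers usually remain amylase positive. For both strain types, confirm backbone loss by PCR. Always include the parent and a water control, and amplify an unrelated locus so that blank lanes are meaningful.

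Release the strain when it passes, and file the gels and traces in a backed-up catalogue. Reserve genome sequencing for key parents and sick mutants, which collect suppressors.

With only one freezer, keep duplicates in another building. Dried spores at room temperature are a cheap alternative for strains that sporulate.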